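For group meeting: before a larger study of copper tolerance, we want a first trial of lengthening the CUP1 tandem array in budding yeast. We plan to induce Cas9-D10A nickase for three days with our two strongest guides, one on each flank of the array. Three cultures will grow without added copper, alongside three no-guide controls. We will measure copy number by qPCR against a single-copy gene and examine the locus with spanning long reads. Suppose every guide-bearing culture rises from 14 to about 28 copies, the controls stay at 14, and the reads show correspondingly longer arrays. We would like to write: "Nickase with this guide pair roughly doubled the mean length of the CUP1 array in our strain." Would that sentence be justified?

The first thing to ask is whether twice as much CUP1 could mean something other than a longer array. Extrachromosomal circles or a duplication elsewhere could raise the qPCR signal, as could an extra chromosome VIII, depending on your reference gene. None would lengthen the sequence between the two unique flanks, however, and that is what your spanning reads measure.

Could the reads mislead you? At about 2 kb per repeat, the array would grow from roughly 28 to 56 kb. Longer molecules are harder to recover intact, so the expected bias is against the expansion. The cultures may contain a broad mixture of lengths, but you are claiming a mean, and qPCR supplies an estimate of that which doesn't depend on spanning the array. The two methods cover each other's main weakness.

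Next comes the cause. Tandem arrays change spontaneously, but drift is a poor explanation for three cultures doubling while three no-guide cultures stay at 14. Those controls also account for the induction conditions and nickase expression alone. With no added copper, there is no imposed selection for more copies. Cells with longer arrays might still survive nicking better, but the treatment would then still have caused the rise in the population mean.

You might wonder whether nicks outside the array should expand it at all, or whether both guides are needed. A nick met by a replication fork can become a break, and repair out of register can add repeats, so the result is plausible. Your sentence doesn't depend on that mechanism, though, or on each guide being necessary. Nor does choosing your strongest guides undermine it, since you name this pair and this strain and claim nothing about copper tolerance.

So yes, if the results come out as you describe, the sentence is justified. Run the trial as planned and use it as written.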